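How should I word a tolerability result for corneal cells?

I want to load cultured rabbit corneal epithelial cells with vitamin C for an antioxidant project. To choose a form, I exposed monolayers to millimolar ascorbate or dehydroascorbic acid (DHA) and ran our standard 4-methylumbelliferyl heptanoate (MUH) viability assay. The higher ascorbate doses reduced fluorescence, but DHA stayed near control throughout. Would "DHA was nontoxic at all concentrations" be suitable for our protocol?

Your only evidence of safety is an unchanged esterase signal, and DHA is a compound whose effect that signal can miss. Glioblastoma cultures given DHA can fluoresce normally with as little as half the usual cell protein. The remaining cells might each be more active, although that is untested. Your ascorbate response offers no reassurance, because MUH detects ascorbate's toxicity even where it overlooks DHA's effect.

Support for this comes from few cell lines, so your epithelium could behave differently. You can find out by following MUH with sulforhodamine B (SRB) protein staining in the very same wells.

Prepare a 24-hour plate and a 48-hour plate, at a density where untreated wells read linearly in both assays. Include blanks, plus parallel wells that you photograph and count from before treatment onward.

At each endpoint, wash with PBS and incubate at 37 °C for up to an hour with 100 µg/mL MUH in serum-free, phenol red-free medium. Excite at 355 nm and read at 460 nm. Go straight into two cold PBS washes, then 30 minutes in 10% trichloroacetic acid at 4 °C. Give four water rinses and let the plate dry.

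Next, apply 0.4% SRB in 1% acetic acid for 10–30 minutes. Remove unbound dye with 1% acetic acid, dry again, and dissolve what remains in 10 mM Tris base. Subtract absorbance at 620 nm from that at 520 nm. For either assay, percent of control is 100 × (treated − blank) / (untreated − blank).

Show both curves across all doses. Wherever protein and counts fall, believe them over steady fluorescence and drop the word "nontoxic." A dead-cell stain will help separate death from slowed division. If MUH matches counts for DHA at your doses in these cells, you can use it alone afterward. Until then, write, "MUH showed no change, but it may underestimate the effect of DHA."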